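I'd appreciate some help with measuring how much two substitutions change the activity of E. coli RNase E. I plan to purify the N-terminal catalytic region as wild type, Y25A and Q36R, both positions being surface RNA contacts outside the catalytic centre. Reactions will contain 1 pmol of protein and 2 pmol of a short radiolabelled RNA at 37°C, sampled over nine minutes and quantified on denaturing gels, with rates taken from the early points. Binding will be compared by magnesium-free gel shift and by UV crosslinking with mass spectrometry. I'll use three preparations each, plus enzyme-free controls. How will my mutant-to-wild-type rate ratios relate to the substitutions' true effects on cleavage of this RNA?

Let's start with what we are dividing: two early cleavage rates, measured on the same RNA with the same amount of protein. Labelling efficiency drops out when we use the fraction cleaved in each lane, and the enzyme-free controls give us background breakdown.

Could a substitution misfold the protein, so that we mistake general damage for an altered RNA contact? To produce even a twofold drop that way, we would have to lose about half the active enzyme consistently across three preparations. These are single surface substitutions outside the catalytic centre of a large folded region, where such changes are usually tolerated. We would also expect substantial damage to show up as poor soluble yield, material stuck in the gel-shift wells or a broad loss of crosslinks. Those aren't proof of folding, but we have little reason to expect trouble.

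Next we look at 1 pmol of protein against 2 pmol of RNA. With so little substrate excess, the early points largely reflect the first turnover, so we shouldn't call the result a ratio of kcat or kcat/Km. It is still a fair comparison of cleavage under these conditions. Depletion would compress the differences if a fast enzyme had consumed much of the RNA before we sampled it, but we would see that directly on the gel. We can fit roughly the first 20% of cleavage, sampling sooner if needed.

So we should expect the ratios to track the substitutions' true effects on cleavage of this RNA, in both direction and approximate size, at the concentrations used. A ratio of 0.5 means about half the wild-type rate, and a ratio of 2 means about double. The magnesium-free gel shifts and crosslinking then help us judge whether altered binding accompanies that change.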